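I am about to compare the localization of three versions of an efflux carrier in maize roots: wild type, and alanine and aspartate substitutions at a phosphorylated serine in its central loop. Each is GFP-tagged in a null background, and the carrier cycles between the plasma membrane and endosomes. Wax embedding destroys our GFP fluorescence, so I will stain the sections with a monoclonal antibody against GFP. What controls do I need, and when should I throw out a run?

Ordinary controls will do, with untreated tagged wild type as your positive. Blank wild-type membranes can be legitimate when an antibody recognizes only a phosphorylated form that exists briefly somewhere else. Yours binds GFP, which every carrier molecule bears whatever the state of its serine, so staining should be strongest where the protein is most abundant.

Embed and stain all three lines together. Add untagged roots as the negative control, and omit the primary antibody from one slide to check for autofluorescence and secondary binding. Both substitution lines are experimental samples, and both should stain wherever they are expressed. You do not need a drug to trap the carrier.

Keep a run when wild type reproduces the pattern you see in live roots and the negatives stay near background. Discard it when wild-type membranes are blank or untagged roots show similar staining, then check fixation, antigen retrieval and antibody dilution.

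For the comparison, use identical unsaturated imaging settings and calculate background-subtracted membrane-to-interior ratios. Treat each root as a replicate, and include independent transgenic lines, since expression level can affect localization.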